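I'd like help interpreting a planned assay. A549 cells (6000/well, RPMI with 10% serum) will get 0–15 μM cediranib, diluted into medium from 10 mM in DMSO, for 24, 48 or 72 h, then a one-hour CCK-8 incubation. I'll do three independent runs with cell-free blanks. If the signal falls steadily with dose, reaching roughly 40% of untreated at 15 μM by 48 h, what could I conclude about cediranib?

CCK-8 was developed for cultured mammalian cells and relies on their metabolism reducing WST-8 in proportion to living cell number. Adherent, metabolically active A549 cells suit it well, and 6000 per well with a one-hour incubation is conventional. Controls may approach confluence by 72 hours, which would tend to understate inhibition, but this matters little at 48 hours.

The method also assumes that the solvent is innocuous. DMSO rises with dose here, but 15 μM from a 10 mM stock gives only 0.15%. A549 cells generally tolerate that with little change, and a 60% loss would probably require a few percent, over ten times more. Matching DMSO across wells is tidy, but should not alter the reading.

Proportionality further requires reasonably constant reducing activity per cell. A kinase inhibitor can shift this, affecting the exact percentage, although fewer viable cells remains the likeliest main explanation.

The result would support the conclusion that cediranib reduces A549 viability, measured metabolically, in a dose-dependent manner, with a 48-hour half-maximal concentration somewhat below 15 μM, roughly 10 μM depending on the curve. It would not distinguish slowed proliferation from death, or establish VEGFR inhibition as the mechanism, since these concentrations far exceed those needed to block that target.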